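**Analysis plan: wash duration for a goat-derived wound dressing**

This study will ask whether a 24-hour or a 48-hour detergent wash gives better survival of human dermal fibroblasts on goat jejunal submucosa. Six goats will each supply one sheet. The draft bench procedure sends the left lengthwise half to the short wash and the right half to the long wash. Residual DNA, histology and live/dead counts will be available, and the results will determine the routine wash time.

The draft allocation will be replaced, because it makes wash time inseparable from side at any sample size. In pig jejunal submucosa, human endothelial cells can survive much better on the smooth region than on the adjacent wrinkled one, even when DNA and histology raise no concern. This is not established for goat tissue or fibroblasts, so position will be handled as a possible source of bias.

1. After removing the serosa, we will photograph each sheet and mark its orientation. Visible regions will be separated along their boundary. If none appear, the left and right sides will serve as the regions.
2. Each region will be cut into at least four pieces, assigned randomly and equally to the two washes within that goat and region. Every piece's position will be recorded.
3. Pieces will be seeded identically. Day-7 viability will be the primary outcome, as an early ranking may not last. Passing DNA and histology checks will not count as evidence that the regions are interchangeable.
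4. Replicates will be averaged by goat, region and wash. For each goat and region, we will subtract short-wash viability from long-wash viability. Each region's six differences will be summarized by their mean and 95% confidence interval.
5. Before any pooling, spare pieces of both regions from about three goats will receive a single protocol, be seeded with our fibroblasts and be read on day 7. Viability data will be pooled only if the regional gap is clearly small relative to the wash effect.
6. No region will be discarded, and no correction factor applied, on the strength of findings in pigs.
7. If any run has already followed the draft, we will examine its photographs or remaining tissue and repeat it with balanced allocation.

Among washes that meet the DNA limit, we will adopt the one with better viability in the regions intended for the dressing. If the regions disagree and the dressing needs the entire sheet, we will decide by giving both washes full-circumference pieces and assaying them whole.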